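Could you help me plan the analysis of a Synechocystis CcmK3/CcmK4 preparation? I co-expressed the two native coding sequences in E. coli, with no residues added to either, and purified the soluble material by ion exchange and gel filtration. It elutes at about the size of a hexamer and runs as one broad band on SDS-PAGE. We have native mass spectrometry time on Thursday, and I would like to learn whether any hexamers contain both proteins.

Go ahead with the preparation you have. This pair can give misleadingly weak association in tagged pull-downs, because C-terminally tagged CcmK4 appears to be proteolysed and same-end tags reduce the partner signal. Your proteins carry no tags, so there is no placement to optimise and no reason to make new constructs.

1. Exchange the sample into a volatile buffer such as ammonium acetate.
2. Measure a denatured aliquot to obtain the actual monomer masses. They are similar enough that a single broad gel band is unsurprising.
3. Calculate the candidate hexamer masses as n × mass(CcmK3) + (6 − n) × mass(CcmK4), for n from 0 to 6.
4. Record the native spectrum under gentle conditions and match the peaks to those values. Look especially for pure CcmK4 and for hexamers with one or two CcmK3 subunits.
5. Isolate a candidate mixed species and dissociate it by collision.

Release of both monomers from that isolated species confirms a shared hexamer. Whether such hexamers enter native shells remains a separate question.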